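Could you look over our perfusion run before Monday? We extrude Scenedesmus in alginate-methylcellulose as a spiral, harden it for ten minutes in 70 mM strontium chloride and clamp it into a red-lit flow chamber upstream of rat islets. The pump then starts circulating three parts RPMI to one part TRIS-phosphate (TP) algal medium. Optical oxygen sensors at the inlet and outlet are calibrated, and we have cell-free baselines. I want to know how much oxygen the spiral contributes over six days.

Add one step before loading the chamber. Drain the strontium, immediately submerge the entire spiral in TP for five minutes, and only then introduce your perfusate. Use a dish and a timer, because a brief flush through the tubing will help little.

Scenedesmus that passes directly from strontium into an RPMI blend can look normal yet die over several days, so your sensors could end up recording a dying culture. The TP already in your perfusate does not prevent this. Since flow chambers are untested, confirm the benefit by following oxygen output from soaked and unsoaked spirals.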